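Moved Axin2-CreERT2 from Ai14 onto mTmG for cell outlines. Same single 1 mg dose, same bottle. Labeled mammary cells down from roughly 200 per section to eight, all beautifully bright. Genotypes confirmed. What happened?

Most likely nothing went wrong: mTmG is harder to recombine than Ai14, even though both sit at Rosa26, so a brief pulse from a modest driver catches far fewer cells. Recombination is all or none, which is why those eight are bright.

Try 2 mg daily for three days, alongside one mouse of each reporter at 1 mg. If Ai14 has dropped too, make fresh tamoxifen solution and check that age and estrous stage match. Look at whole mounts, since higher doses can stunt ductal growth, especially during puberty.

If you need the low dose or a tight pulse, return to Ai14 and stain for E-cadherin, adding keratin 14 for basal cells. For single-cell shapes or clones, though, eight per section may be ideal, and thicker sections will give you more. Labeling this sparse can miss a real descendant population, so check with Ai14 before ruling one out.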